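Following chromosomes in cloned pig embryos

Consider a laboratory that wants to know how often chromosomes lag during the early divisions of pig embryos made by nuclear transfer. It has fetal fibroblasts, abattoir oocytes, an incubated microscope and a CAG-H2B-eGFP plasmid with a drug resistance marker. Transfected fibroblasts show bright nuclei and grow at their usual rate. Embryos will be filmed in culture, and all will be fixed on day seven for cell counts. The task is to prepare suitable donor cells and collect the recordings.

The standard approach is to integrate CAG-H2B-eGFP at random, and its serious drawback appears when pigs are raised from the cells. Apparently normal piglets can develop severe neurodegeneration at three to five months, probably because they make too much histone fusion. Lines intended to grow up and breed are better made with a heterozygous IRES-H2B-eGFP insertion in the ACTB 3′ untranslated region.

Here, however, every embryo is fixed on day seven, before any nervous system exists. The delayed disease cannot arise, and the plasmid already in hand is a sound choice. The work proceeds in the ordinary way.

1. Linearize the plasmid and transfect early-passage fibroblasts.
2. Apply the selection drug at a concentration that kills untransfected cells, and isolate resistant colonies.
3. Retain several colonies with uniform nuclear fluorescence, normal growth and normal karyotypes. Using more than one guards against effects of a particular insertion site.
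4. Transfer donor cells to enucleated mature oocytes, then fuse and activate them by the laboratory's established procedure.
5. Confirm in a pilot batch that chromosomes are visible at each stage of interest. Signal may dip before the embryonic genome becomes active, at around the four-cell stage.
6. Collect image stacks often enough to capture anaphase, using the lowest illumination that resolves the chromosomes.
7. Culture labeled embryos without imaging, together with embryos cloned from unlabeled cells. Comparing their development with that of the filmed group separates the effects of light from those of the reporter.
8. Fix on day seven, stain with DAPI and count nuclei. Report the fraction of scorable anaphases with lagging chromosomes for each embryo and donor colony.

The choice of construct would need to be reopened if a later project proposed transferring such embryos to sows and rearing the piglets.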